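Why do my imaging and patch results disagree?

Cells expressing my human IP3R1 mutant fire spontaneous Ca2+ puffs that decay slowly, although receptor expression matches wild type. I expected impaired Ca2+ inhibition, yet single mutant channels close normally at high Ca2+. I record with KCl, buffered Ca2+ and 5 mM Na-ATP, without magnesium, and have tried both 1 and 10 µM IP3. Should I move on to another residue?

Data like these can arise because the channel sees different free ATP in the two experiments. Cytosolic ATP is mostly bound to magnesium, whereas your pipette supplies free ATP far above the receptor's EC50 of roughly 150 µM. That saturation can restore normal-looking shutdown to a defective mutant at either IP3 dose.

Before abandoning the residue, rerun both genotypes with 100 µM Na-ATP, 1 µM IP3 and no magnesium. Recalculate your chelator mixture and measure free Ca2+, since ATP will now buffer very little.

Begin with 0.05, 0.2, 1, 10, 30, 100 and 300 µM Ca2+. You should lose little peak activity, but inhibition will set in further right, so collect most replicates along the wild-type decline above 10 µM. Fit activation and inhibition separately. You are looking for normal activation followed by excess mutant activity on that decline. Confirm it at 10 µM IP3, and show your 5 mM ATP series alongside.

This masking is known for only one site, and its mechanism is unsettled. Your two ATP series will test whether it explains your mismatch.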